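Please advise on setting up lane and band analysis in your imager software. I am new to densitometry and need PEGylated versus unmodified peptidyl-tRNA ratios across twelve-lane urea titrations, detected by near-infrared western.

Use individually placed boxes with local background subtraction, and report the fraction PEGylated within each lane, which cancels loading differences. I don't know which software you have, but this works in LI-COR Image Studio and most equivalents.

1. Open the original scan in the appropriate 700 or 800 nm channel. Check for saturated pixels and rescan if necessary. Display brightness doesn't alter the numbers.
2. Identify both peptidyl-tRNA bands using no-PEG and RNase-treated controls, since PEGylated free chain can run nearby.
3. Draw a box around the broadest example of each species and copy it across all twelve lanes, centring each by eye. On low-pH Bis-Tris gels, peptidyl-tRNA can run faster after incubation at intermediate urea, so boxes at a fixed height may miss signal. Run the urea series once without PEG to see whether yours dips. Box the expected position for that lane even where no band is visible.
4. Choose median background from a border about three pixels wide, above and below. Use the sides if another band intrudes.
5. Export the background-subtracted integrated intensity, called Signal in Image Studio.
6. Calculate PEGylated divided by the sum of PEGylated and unmodified, and plot against urea. This behaves better than a simple ratio when either band is faint.

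If bands overlap or smear, use lane profiles and integrate the peaks with consistent boundaries instead. Reposition the boxes for every new blot.

Run a twofold dilution series once to confirm linearity. PEGylated species often transfer less efficiently, so keep transfer conditions fixed and check whether the summed signal falls as labelling rises.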